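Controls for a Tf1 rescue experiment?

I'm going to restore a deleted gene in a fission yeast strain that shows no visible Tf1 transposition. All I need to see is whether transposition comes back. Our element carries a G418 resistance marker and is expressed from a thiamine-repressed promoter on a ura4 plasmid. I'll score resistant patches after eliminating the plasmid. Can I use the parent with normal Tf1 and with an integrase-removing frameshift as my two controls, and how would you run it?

A hurried reading would count any resistant colony as rescue, although a few can appear without integration. Your frameshift shows that background, and it is the right control for the job.

The choice of integrase mutant becomes a problem when people measure recombination of the element's cDNA to decide which step a host gene affects. In fission yeast, plasmid-expressed Tf1 keeps about half its recombination with the frameshift and about two-thirds with a stable, catalytically dead enzyme, so those controls set different standards. You are asking only whether transposition returns. Both kinds of mutation disrupt integration, so they give the same answer in your assay.

Run it in the usual way.

1. Introduce the normal Tf1 plasmid into the parent, the deletion and the restored strain. Introduce the frameshift plasmid into the parent as well. Select on medium lacking uracil, with thiamine to keep the element off.
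2. Patch several independent transformants of each onto one master plate, so that they all go through the same handling.
3. Replica-print to medium lacking both uracil and thiamine, and allow four days for induction.
4. Print to medium containing thiamine, uracil and 5-fluoroorotic acid. This selects cells that have lost the ura4 plasmid, whose own copy of the marker would otherwise confuse the result.
5. Print to plates containing both G418 and 5-fluoroorotic acid, and incubate until the positive control has grown clearly.
6. Read the patches together. The parent with normal Tf1 should grow well, while the frameshift and the unrepaired deletion should be sparse or blank.

If the restored strain grows clearly above both negatives across its transformants, report that putting the gene back restores transposition. Go ahead with the two controls you have.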